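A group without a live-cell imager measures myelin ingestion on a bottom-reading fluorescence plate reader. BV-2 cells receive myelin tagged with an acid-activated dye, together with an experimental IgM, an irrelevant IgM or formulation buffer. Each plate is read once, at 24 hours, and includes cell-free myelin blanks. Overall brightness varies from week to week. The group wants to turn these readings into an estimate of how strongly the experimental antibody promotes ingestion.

Begin with what produces a reading. After blank subtraction, the buffer signal is V = ku, where u is basal uptake and k combines cell number, labelling and detector gain. Let the experimental antibody multiply uptake by a and the irrelevant IgM multiply it by c. Their signals are T = kua and C = kuc.

Dividing within a plate cancels the weekly variation:

T/V = a, C/V = c, and T/C = a/c.

The familiar isotype ratio thus equals the desired effect only when c = 1. Yet control IgM can suppress the 24-hour signal. If a = 1 and c = 0.8, for example, T/C is 1.25 with no stimulation at all. Only T/V isolates a, and the procedure follows from this.

1. Keep all three treatments on each plate, in matched, preservative-free buffer, so that ku is shared.
2. Match antibody doses, using 20 and 80 µg/mL if space permits. Include 0.5% serum that has not been heat-inactivated, because enhancement can depend on complement.
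3. Form all three ratios in each of n independent experiments, with n at least 3.
4. For each ratio, find the mean m and standard deviation s of its natural logarithms. Report exp(m) with limits exp(m ± ts/√n), where t is the critical value for n − 1 degrees of freedom. With several doses, also test each buffer-normalized slope against zero.
5. Conclude stimulation only when the lower limit of T/V exceeds 1, and specificity only when that of T/C does too.
6. If c departs from 1, try another nonbinding IgM. Check that any enhancement weakens under Fc blockade and vanishes with unrelated membranes, and confirm uptake through lysate CNPase with both controls.

Nothing in this derivation makes c constant. Suppression has support from just one laboratory's work with one reagent, so estimate c afresh for every readout and incubation time.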